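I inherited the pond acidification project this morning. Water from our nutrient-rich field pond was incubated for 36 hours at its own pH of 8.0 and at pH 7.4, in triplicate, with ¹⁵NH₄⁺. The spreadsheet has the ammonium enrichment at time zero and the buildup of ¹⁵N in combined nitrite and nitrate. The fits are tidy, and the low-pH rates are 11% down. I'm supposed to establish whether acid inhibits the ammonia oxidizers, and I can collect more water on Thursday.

What worries me is that every rate rests on one early value of F, ammonium's ¹⁵N fraction. Over 36 hours, uptake removes tracer while regeneration supplies unlabeled ammonium. My apparent rate is roughly the true rate times mean F/initial F, so faster turnover in acid could account for the whole 11%. Triplicates would share that bias, and even a halving of F would barely bend the lines.

I can't borrow a correction, since there is no established general factor. I'll have to check this pond directly.

1. At both pH values, I'll give one bottle set 1 µM ¹⁵NH₄⁺ plus 1 µM unlabeled nitrite, and another 1 µM ¹⁵NO₂⁻ plus 1 µM unlabeled ammonium.
2. At 0, 12, 24 and 36 hours, I'll measure concentrations and ¹⁵N fractions of nitrite and nitrate, removing nitrite with sulfamic acid before the nitrate analysis.
3. I'll also measure F at those times if I can, and divide the ammonium-labeled accumulation rates by its time average.
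4. In the nitrite-labeled set, ammonia oxidation supplies unlabeled nitrite, so F doesn't matter. Taking f as nitrite's mean ¹⁵N fraction over each interval, I'll get nitrite oxidation as N = Δ[¹⁵NO₃⁻]/(f × Δt), then ammonia oxidation as Δ[¹⁴NO₂⁻]/Δt + (1 − f) × N.
5. I'll confirm that the ¹⁵N leaving nitrite turns up in nitrate, because I'm assuming no other nitrite sources or sinks. If ammonium is subsaturating or differs with pH, I'll compare first-order constants too.
6. I'll set the pH effects from the two methods side by side. A gap between methods that changes with pH points to a treatment-dependent bias.

The nitrite approach may be too insensitive if oxidation is very slow relative to that pool, in which case I'll depend on tracking F. I'll write "inhibition" only if the decrease survives one of these checks. Today's summary will list apparent rates and say that they cannot separate changed oxidation from changed label dilution.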